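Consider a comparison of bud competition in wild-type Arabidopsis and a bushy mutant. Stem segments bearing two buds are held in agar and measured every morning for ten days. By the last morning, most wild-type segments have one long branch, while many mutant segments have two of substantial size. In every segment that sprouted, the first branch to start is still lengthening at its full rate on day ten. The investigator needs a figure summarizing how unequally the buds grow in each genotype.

Final lengths will serve for this comparison. They become misleading when a dominant branch stops elongating and the bud it had suppressed catches up, leaving a similar pair despite strong earlier inhibition. Here every leading branch was still growing at full speed at harvest. Whatever the second bud achieved, it achieved alongside a growing competitor, so the ordinary endpoint analysis applies.

First, identify the segments with at least one active bud. Growth above about 2.5 mm per day is the usual criterion. Confirm from the morning readings that this value separates slow from rapid growth.

Second, report the percentage of active segments for each genotype. Leave inactive segments out of the competition score, since two dormant buds can be equal in length without revealing anything about their interaction.

Third, calculate the relative growth index for each active segment on day ten:

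RGI = longer branch length / sum of both branch lengths

The index runs from 0.5 for equal branches to 1 for complete dominance. For example, lengths of 36 and 24 mm would give 0.60, while 38 and 2 mm would give 0.95.

Fourth, plot the individual values by genotype and compare the distributions, treating each segment as one observation. This is the figure the investigator needs.

Fifth, report the longest bud's lag, meaning the days before it crossed the activity threshold, and its maximum growth rate. Keep these separate from RGI, because starting late or growing slowly does not establish how strongly a bud competes.

If the mutant's RGI is lower, it can be read in the usual way, as evidence of weaker competition between its buds over the ten days.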